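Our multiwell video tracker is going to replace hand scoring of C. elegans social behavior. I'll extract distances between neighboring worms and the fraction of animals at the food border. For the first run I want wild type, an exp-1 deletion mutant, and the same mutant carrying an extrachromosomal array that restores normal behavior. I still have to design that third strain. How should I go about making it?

The camera will measure the same aggregation and bordering that I would score by eye, so I need DNA that rescues those behaviors. My habit would be to clone the gene compactly or order one fosmid. For exp-1, though, a short GFP fusion missing the downstream mapped interval fails, and each of the two fosmids that work together is ineffective by itself. With such a strain, I might blame the tracking software, or doubt the gene, when the worms really are still clumping.

My injection mix will therefore contain 10 ng/µL WRM0620bF02, 10 ng/µL WRM066cE09 and 4.5 ng/µL Pelt-2::GFP. That covers 70 kb and should correct both behaviors consistently. It changes span, fosmid quantity and gene content all at once, so it won't tell me which matters, but a tracker control doesn't need that answer.

I'll establish three or more independent lines, pick animals with green intestines before recording, and put their nonfluorescent siblings in separate wells. I'm ordering both clones and leaving the recipe as it is.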